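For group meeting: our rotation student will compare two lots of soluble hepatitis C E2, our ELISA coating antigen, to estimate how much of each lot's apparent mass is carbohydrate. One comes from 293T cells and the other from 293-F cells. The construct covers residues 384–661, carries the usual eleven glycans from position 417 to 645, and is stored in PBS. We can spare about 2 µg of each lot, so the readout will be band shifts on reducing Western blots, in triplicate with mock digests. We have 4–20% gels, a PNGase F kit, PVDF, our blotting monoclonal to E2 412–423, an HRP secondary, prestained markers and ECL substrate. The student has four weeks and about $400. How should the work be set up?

We have 278 residues, so the bare polypeptide should run near 31 kDa plus any tag, with the glycosylated lots probably smearing around 50–70 kDa. Our gradient gels will resolve that easily. Material looks adequate too, since three digests and three mocks at 100 ng each use 600 ng per lot. PBS should not trouble PNGase F, and denatured glycoprotein from either human line should digest well, provided we add the kit's nonionic detergent after the SDS.

But will we still see the protein afterwards? Our antibody recognizes 412–423, which contains the glycosylation sites at 417 and 423. PNGase F converts each occupied asparagine to aspartate, so digestion puts up to two new negative charges into the very peptide we detect. The antibody may tolerate that, but its working on ordinary blots doesn't tell us. If it doesn't, we risk blank digest lanes beside perfect mocks. Worse, we might see only incompletely digested molecules and underestimate the carbohydrate, with all three replicates agreeing.

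Could we silver stain instead? The sensitivity is probably sufficient, but PNGase F runs near 35 kDa, awkwardly close to our product. An antibody recognizing other parts of E2 avoids both problems, and one small vial should fit the budget.

So we'll order an anti-E2 polyclonal in week one, choosing one suited to reducing blots, our genotype and a secondary we have or can afford. The student will first run one digest and mock per lot on duplicate blots, comparing it with the monoclonal, which takes about 400 ng of each lot. The triplicates follow with the polyclonal, or with either antibody if both show the same compact product. For each lot, we'll report the drop in apparent mass divided by the mock's mass at the band center, calling it the apparent N-glycan fraction.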